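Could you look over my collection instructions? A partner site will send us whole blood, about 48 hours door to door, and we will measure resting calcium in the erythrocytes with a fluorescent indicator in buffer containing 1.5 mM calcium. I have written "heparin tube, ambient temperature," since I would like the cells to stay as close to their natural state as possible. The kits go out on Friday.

Change that line to "citrate-phosphate-dextrose-adenine (CPDA) tube, filled to the mark, chilled promptly, shipped at 4°C, never frozen." Two warm days in heparin drain ATP and let calcium leak in, so your baseline would read high. Arriving with fuel and intact membranes appears to matter more than having normal plasma calcium or active pumps on the way. Your buffer restores the calcium that citrate binds, so read once the signal plateaus. Experience elsewhere is mixed, so confirm beforehand that each pilot donor's 48-hour reading stays close to their fresh one.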